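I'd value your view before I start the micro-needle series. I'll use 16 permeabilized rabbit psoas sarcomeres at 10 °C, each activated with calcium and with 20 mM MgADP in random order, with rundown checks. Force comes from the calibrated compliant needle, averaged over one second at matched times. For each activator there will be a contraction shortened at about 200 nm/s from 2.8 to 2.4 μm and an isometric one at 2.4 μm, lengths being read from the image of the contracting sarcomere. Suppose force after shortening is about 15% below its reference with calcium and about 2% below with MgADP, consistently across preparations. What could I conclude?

The usual force depression protocol comes from whole muscles and fibres, where many sarcomeres average out and motor position is often used as a proxy for length. A single sarcomere between compliant needles lacks that convenience, because needle bending makes its length depend on force. Activators producing different forces could therefore give different shortening distances or final lengths for the same motor command.

Here, however, length is read from the contracting sarcomere, and each activator has its own reference at 2.4 μm. That length lies near the plateau for rabbit psoas. Producing a 13-point difference through filament overlap would require a mismatch of roughly 0.2 μm, half the imposed shortening and readily visible. Explaining it by distance shortened would require most of the MgADP shortening to be missing. Neither is plausible with these measurements.

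The protocol also assumes that force has recovered by the time it is sampled, as it does fairly quickly with calcium. MgADP slows cross-bridge cycling, so recovery could be incomplete. That would exaggerate the deficit with MgADP, whereas the supposed deficit is almost absent. A reference still rising slowly could conceal some depression, but it would need to be more than a tenth below its plateau, which would be evident in the traces. Random order and rundown checks address deterioration of these fragile preparations.

The supported conclusion is that a single sarcomere shows residual force depression of about 15% with calcium, and that activation with MgADP largely abolishes it under these conditions. Depression therefore does not require length differences between sarcomeres in series, and it depends on the mode of activation. This fits the idea that strongly bound cross-bridges keep the thin filament activated and overcome shortening-induced inhibition, although it does not prove that mechanism, since MgADP also changes cross-bridge kinetics.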